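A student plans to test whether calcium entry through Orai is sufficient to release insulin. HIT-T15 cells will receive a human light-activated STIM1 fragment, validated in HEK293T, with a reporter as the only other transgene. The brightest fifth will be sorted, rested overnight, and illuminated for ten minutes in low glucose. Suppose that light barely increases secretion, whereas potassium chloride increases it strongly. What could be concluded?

Model answer: The design infers the strength of a stimulus from the amount of a protein that cannot deliver it unaided. Whenever a tool borrows part of the host's machinery, its effect can depend on their proportions, and validation in one host does not establish the right dose in another.

The borrowed part here is Orai, and sorting retains the cells with the most actuator. These may admit little calcium, so the student risks declaring Orai entry insufficient without having produced much of it. Potassium chloride shows that the cells can secrete, but it acts through voltage-gated channels and does not test the actuator.

In HIT-T15, this tool's calcium responses decline as expression increases, even though almost all expressing HEK293T cells respond. Co-expressed Orai makes responses largely independent of brightness. Imbalance is therefore the probable cause, though its mechanism is untested.

The secretion result would thus be inconclusive. The student should image unsorted cells with a red indicator and near-infrared reporter, plotting resting calcium and (F − F0)/F0 at roughly 100 seconds against brightness. Actuator alone should be compared with actuator plus human Orai1 on one transcript. Secretion should then be measured again, at modest expression and with a dark control, in a population shown to raise its calcium in light.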